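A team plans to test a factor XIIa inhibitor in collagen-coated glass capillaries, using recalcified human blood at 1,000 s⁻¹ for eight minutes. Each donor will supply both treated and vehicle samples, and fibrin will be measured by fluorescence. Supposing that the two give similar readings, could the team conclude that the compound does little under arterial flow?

Donor variation is the obvious concern, but each donor serves as their own control.

The weakness is a broad negative drawn from a setting stripped of a natural signal. An amplifier cannot show its worth without an input. Pigment cells cultured alone, for example, can ignore an extract that switches on their pigmentation genes once a trace of their neighbours' hormone is supplied.

These capillaries lack tissue factor (TF), which damaged vessels expose alongside collagen. Both samples may therefore make almost no fibrin, and a useful compound could be discarded.

The conclusion would be premature. In flow chambers, blocking factor XIIa can remove more fibrin on collagen plus TF than on collagen alone, although the mechanism is unproven and laboratories' findings conflict. Check this in the capillaries by making a collagen/TF coating the primary test. Start near 500 pM TF and titrate for vehicle fibrin at four to eight minutes. Compare absolute losses on both coatings, and accept a negative only where corn trypsin inhibitor, added at collection at 40 µg/mL, clearly lowers fibrin.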